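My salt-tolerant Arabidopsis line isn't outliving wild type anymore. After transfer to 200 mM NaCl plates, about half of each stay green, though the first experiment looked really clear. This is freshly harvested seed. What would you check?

I would suspect the seed first. Fresh seed can germinate slowly and unevenly, and seedling size at transfer strongly affects salt survival. Check these in order:

1. Compare seed age and history. Use lots from parents grown together, after-ripen them dry for three to four weeks, and stratify for three to four days at 4 °C. Transfer seedlings at about five days, matched for root length.

2. See whether the stress has weakened, especially if wild type survives better than before. Add NaCl by weight, pour equal volumes, and match the original sucrose, agar, light, sealing tape and scoring day. Keep cotyledon contact with the agar consistent, since it speeds bleaching.

3. Confirm the line, especially if its survival has dropped. A new generation can bring segregation, a seed mix-up or transgene silencing. Genotype about 20 seedlings and check expression if it is transgenic.

The quickest test is to run original and new seed of both genotypes side by side on the same plates at 0, 150, 175 and 200 mM, with at least three plates each, scoring blind over a week. If only the old seed shows the advantage even with matched seedlings, look at the genetics and return to a verified stock. If neither does, the first result may have been chance or a plate effect. Check how many wild-type seedlings it included, since a handful can all die at a dose that often leaves survivors. I would then test an independent line or allele before building on it.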